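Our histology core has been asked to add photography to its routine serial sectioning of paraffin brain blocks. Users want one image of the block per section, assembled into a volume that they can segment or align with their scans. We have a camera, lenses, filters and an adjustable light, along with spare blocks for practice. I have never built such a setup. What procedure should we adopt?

Build your procedure around a short lighting adjustment before the series.

1. Arrange an even, wide light and the camera on opposite sides of the block at Brewster's angle, around 57° from its normal. Orient a polarizer to pass s-polarized light. This suppresses the subsurface tissue seen in frontal photographs, but leaves poor contrast and prominent knife streaks.
2. With gray and white matter exposed, bring the light up a few degrees and angle it down onto the face. Change nothing else. This is the step that recovers the anatomy.
3. Examine several positions and keep the most distinct anatomy with negligible tissue visible from below. Do not continue until the streaks vanish, because deeper tissue will then contaminate the images.
4. Secure the light and record which tissue is brighter, judging by anatomy. Any readjustment can reverse the order.
5. Use a telecentric lens, correct foreshortening with an affine fit to a photographed grid, and remove streaks digitally.

The benefit has been judged only by eye, so validate it on your spare blocks against matching stained sections.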